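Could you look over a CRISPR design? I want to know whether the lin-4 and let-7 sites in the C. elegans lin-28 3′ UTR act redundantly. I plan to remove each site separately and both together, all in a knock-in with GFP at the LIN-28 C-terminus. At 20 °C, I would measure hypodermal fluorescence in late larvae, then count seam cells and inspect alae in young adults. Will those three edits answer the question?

C-terminal GFP on LIN-28 hides the retarded development that follows loss of both sites. Your double deletion would be about four to five times brighter in late larvae yet look normal, inviting you to call both sites dispensable. The knock-in has slightly less LIN-28 activity despite its normal appearance and western blots. My bet is that GFP makes the protein a bit worse at its job, though I wouldn't rule out there being less of it in the cells or stages that count.

Here is what I would do.

1. Make all three edits in untagged worms too, with identical boundaries. This is the change that matters most. With both parents, you will have eight strains.

2. Grow them together at 20 °C, and match animals by developmental stage.

3. Image the same hypodermal cell type in the tagged set with fixed settings. For each edit, divide background-subtracted mutant fluorescence by that of the tagged parent.

4. Run RT-qPCR for lin-28 in both sets, comparing each mutant with its own parent. Fluorescence reports only on the fusion, so you need to see that each edit changes mRNA similarly with and without GFP.

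5. Measure mature let-7 in the two parents at the same stage. LIN-28 represses it directly, so more let-7 in the knock-in signals lost activity. Don't dismiss a difference smaller than twofold.

6. Code the plates, then count seam cells and score alae in all eight strains. Wherever a tagged mutant is less affected than its untagged partner, the tag is masking the defect.

If the untagged single deletions have little effect and the untagged double is clearly retarded, that supports redundancy. If one single deletion is about as bad as the double, that site does most of the work. Inject both backgrounds, and make the redundancy call from the untagged series.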